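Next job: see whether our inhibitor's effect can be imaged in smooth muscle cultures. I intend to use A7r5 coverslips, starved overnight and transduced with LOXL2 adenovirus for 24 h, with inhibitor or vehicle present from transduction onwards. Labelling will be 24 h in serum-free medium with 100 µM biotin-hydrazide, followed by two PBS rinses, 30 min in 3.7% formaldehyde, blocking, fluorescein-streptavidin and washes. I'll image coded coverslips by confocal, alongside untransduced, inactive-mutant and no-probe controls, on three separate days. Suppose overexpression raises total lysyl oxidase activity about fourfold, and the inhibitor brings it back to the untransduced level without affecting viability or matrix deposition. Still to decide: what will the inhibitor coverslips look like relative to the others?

Let's draw the signal as two layers: aldehydes made by lysyl oxidases, and a background of other carbonyls, endogenous biotin and retained probe. Then we can ask whether anything besides enzyme activity separates the inhibitor coverslips from the untransduced ones.

First we check their history. Hydrazide labels accumulated aldehydes, so a day of unopposed LOXL2 activity could leave a bright matrix even after the enzyme was blocked. Here, though, the inhibitor is present from transduction, before the extra enzyme appears. As long as it goes into the labelling medium too, as planned, there is no such head start. Older aldehydes are common to all groups, and unchanged viability and deposition give us comparable amounts of matrix.

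Next we ask whether the background really cancels. Two rinses may leave some probe in cells, where fixation could retain it, and the no-probe control would miss that. But every probe-treated group gets the same handling, and the inactive mutant covers viral exposure and extra protein. To change the ordering, the inhibitor would have to alter background by an amount comparable to the enzymatic signal, and nothing here suggests that. Shared background simply reduces the contrast.

Finally, hydrazides can react with the enzyme's quinone cofactor, potentially labelling or partly inhibiting it. The inhibitor wells do still contain excess LOXL2, but that offers at most one label per enzyme, against many from turnover. Partial inhibition by the probe would narrow the window without being likely to reverse the order.

So we should expect the inhibitor coverslips to look much like the untransduced and inactive-mutant ones, with modest residual matrix fluorescence. They should be clearly dimmer than LOXL2 plus vehicle and brighter than the no-probe control, since basal activity remains. The effect should be visible, although the intensity difference will probably be less than fourfold.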